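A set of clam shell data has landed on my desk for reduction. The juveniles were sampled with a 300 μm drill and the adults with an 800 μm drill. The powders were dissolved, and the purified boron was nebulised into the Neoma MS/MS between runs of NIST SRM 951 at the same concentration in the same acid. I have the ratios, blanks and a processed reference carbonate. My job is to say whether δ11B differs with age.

Sampling diameter matters on this spectrometer when a nanosecond laser feeds it, because a beam wider on carbonate than on the bracketing glass raises δ11B. These clams went in as purified solutions, though. There was no laser aerosol, so the two drill sizes cannot produce that bias.

I will reduce the run normally. After subtracting blanks, I will calculate δ11B = 1000 × (sample ratio / mean bracketing ratio − 1) and verify the reference carbonate. Then I can compare juveniles with adults, treating each clam as one replicate.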